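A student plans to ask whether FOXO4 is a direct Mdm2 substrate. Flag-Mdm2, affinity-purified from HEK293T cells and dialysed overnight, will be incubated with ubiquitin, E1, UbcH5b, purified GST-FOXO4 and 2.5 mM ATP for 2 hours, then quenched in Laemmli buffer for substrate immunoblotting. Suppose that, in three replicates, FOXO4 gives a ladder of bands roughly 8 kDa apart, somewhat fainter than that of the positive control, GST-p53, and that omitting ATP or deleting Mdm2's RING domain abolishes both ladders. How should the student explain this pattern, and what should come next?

Ubiquitin is about 8.5 kDa, so the spacing fits successive additions of ubiquitin to the substrate. The ATP requirement fits activation by E1, and the RING requirement shows that the reaction depends on Mdm2's ligase domain, rather than on UbcH5b alone or a contaminant of the Flag purification. GST-p53 confirms that the system works on a known substrate.

Both substrates carry GST, which has lysines of its own, so could the tag explain the ladder? Mdm2 would have to modify GST efficiently without help from the attached protein. However, RING ligases favour proteins that they bind, and GST alone is ordinarily a poor Mdm2 substrate. Background transfer is unlikely to give a reproducible ladder approaching that of p53. Even if some ubiquitin landed on the tag after FOXO4 recruited Mdm2, that would still reflect recognition of FOXO4. A routine GST-only lane can accompany the next experiment, but the tag is not a good reason to doubt this result.

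The somewhat fainter ladder says little about relative efficiency, since immunoblot intensity at one late time point is not a rate. The ladder also leaves open whether FOXO4 carries a chain or single ubiquitins on several lysines, which matters because these can have different consequences. Repeating the reaction with methylated or lysine-free ubiquitin will distinguish them. A persisting ladder means multiple monoubiquitination, whereas collapse to one or two bands means that chains made up most of it.

The student should conclude that Mdm2 ubiquitinates FOXO4 in vitro in an ATP- and RING-dependent manner, supporting FOXO4 as a direct substrate. Next should come the chain-blocking experiment, followed by a test in cells using co-immunoprecipitation and denaturing His-ubiquitin pull-downs, comparing wild-type Mdm2, a RING mutant and Mdm2 knockdown.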